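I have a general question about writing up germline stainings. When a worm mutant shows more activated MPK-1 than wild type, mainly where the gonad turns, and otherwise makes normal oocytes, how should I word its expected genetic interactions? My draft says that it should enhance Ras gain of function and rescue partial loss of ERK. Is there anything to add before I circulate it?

Both predictions could be backward. Removing rskn-1 gives that same appearance, yet suppresses activated Ras and enhances weak mpk-1. Score early pachytene separately from the turn, because premature activation there is what is linked to Ras-driven small oocytes. Then make both double mutants and compare their oocytes with those of the singles at 20 and 25 °C. Keep your sentence only if the Ras defect worsens and the mpk-1 defect improves. If you see the reverse, the gene promotes this output. Until then, report just where staining increased.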